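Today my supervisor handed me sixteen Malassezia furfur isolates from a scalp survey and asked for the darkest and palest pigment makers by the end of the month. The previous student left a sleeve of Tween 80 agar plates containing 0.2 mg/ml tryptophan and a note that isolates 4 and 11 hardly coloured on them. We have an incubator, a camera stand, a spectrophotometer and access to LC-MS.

Those spare plates are tempting, but they could make a competent strain look feeble at so little tryptophan. Strains respond to carbon and inorganic sulfur too, so making tryptophan the nitrogen source guarantees nothing. I will treat 4 and 11 as unclassified.

What matters most is pouring a suitable base. I will start with peptone-free mDixon at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, keeping the malt and bile and using blank plates for their tint. After 4 and 8 days at 30 °C, I will compare colonies and halos with their zero-dose controls, choosing a condition where the browns are still distinguishable.

Whatever stays light gets ten days on minimal medium with glucose, salts, lipids and magnesium sulfate. Support for either base is slim, which makes this cross-check worthwhile.

Finalists get a week in broth, with blanked supernatant OD400 divided by culture OD600, then LC-MS with and without tryptophan. I will call an isolate low only if it grows normally, stays light on both media and makes little of our target indoles.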